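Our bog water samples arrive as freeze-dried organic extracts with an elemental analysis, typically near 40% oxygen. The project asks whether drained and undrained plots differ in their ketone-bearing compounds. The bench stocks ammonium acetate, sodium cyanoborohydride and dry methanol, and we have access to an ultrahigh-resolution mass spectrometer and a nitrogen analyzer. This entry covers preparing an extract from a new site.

1. Calculate millimoles of oxygen as milligrams × oxygen fraction / 16, because doses are set against oxygen.
2. Prepare ammonium acetate/cyanoborohydride doses of 2/0.4, 10/2 and 50/10 equivalents, plus replicate reagent-free controls. Never substitute one generous dose. Overdosing can halve the labeling signal and looks like underdosing. The effect is unexplained and sparsely tested, so check each material.
3. Dissolve 2 mg per vial in 1 mL of anhydrous methanol under argon. Add ammonium acetate, then cyanoborohydride 30 minutes later. Omit molecular sieves, which reduce recovery.
4. Stir for 48 hours at room temperature. A week converts more but sacrifices carbon.
5. Evaporate and redissolve at pH 2 in a fume hood, because hydrogen cyanide can form. Recover by solid-phase extraction.
6. Keep the dose where both extracted nitrogen and negative-mode nitrogen-containing signal peak, since agreement argues against an ionization artifact.
7. Search for gains of 1.0316 Da per ketone, up to three, above control levels. Report an approximate lower bound, because conversion is incomplete and aldehydes aside, only reacted ketones are counted.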